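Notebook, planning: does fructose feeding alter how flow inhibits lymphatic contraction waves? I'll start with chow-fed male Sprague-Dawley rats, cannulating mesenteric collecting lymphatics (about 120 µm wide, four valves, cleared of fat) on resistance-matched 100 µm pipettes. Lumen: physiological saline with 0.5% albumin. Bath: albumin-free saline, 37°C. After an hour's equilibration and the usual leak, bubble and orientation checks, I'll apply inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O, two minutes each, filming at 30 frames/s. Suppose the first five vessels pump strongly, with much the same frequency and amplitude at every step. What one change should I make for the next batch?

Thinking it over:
Five flat responses would leave me nothing for fructose to alter, so I first need to know whether the wall is feeling enough shear. The pipettes take a large share of the pressure drop. Still, allowing a few millimetres of narrow bore each and about eight millimetres of vessel, 4 cmH₂O should give several dyn/cm², above the usual average in these lymphatics. A steeper gradient is not obviously what I lack.

Two minutes is short for a slowly developing amplitude change, but endothelial slowing of frequency should have begun by then. The albumin-free bath could draw some water into the lumen, though very little beside the imposed flow. Strong pumping doesn't prove the endothelium is intact, but with albumin inside and bubbles excluded, I have no particular reason to suspect damage in all five.

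The length bothers me more. Raising the inlet and lowering the outlet equally holds pressure constant only at the midpoint. That is good enough for a short segment whose resistance is small beside the pipettes. Mine has four valves and is barely wider than the tips, so much of the drop may occur along the vessel itself. At 5/1, the upstream end could sit near 4 cmH₂O and the downstream end near 2. Lymphatic pacemaking is very sensitive to stretch in that range, and the muscle is electrically coupled, so the fastest site can drive the whole segment. Each step could thus speed an upstream pacemaker while shear slows it, with midpoint diameter giving little hint. Matching the pipettes does nothing to prevent this.

For the next batch I'll shorten the segments to a single lymphangion with two valves, keeping everything else the same. That narrows the pressure spread and somewhat raises shear, while a few millimetres should still let me follow waves at 30 frames/s. I'm only moderately sure this will uncover inhibition, since mesenteric vessels may simply respond weakly, but it removes the confound most likely to spoil the fructose comparison.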